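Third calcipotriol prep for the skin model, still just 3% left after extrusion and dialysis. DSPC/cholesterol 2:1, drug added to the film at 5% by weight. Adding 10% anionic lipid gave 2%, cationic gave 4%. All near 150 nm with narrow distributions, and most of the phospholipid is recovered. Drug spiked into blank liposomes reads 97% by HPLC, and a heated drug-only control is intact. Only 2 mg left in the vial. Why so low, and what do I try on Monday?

Most likely it's the DSPC. Its tightly packed saturated chains probably exclude calcipotriol, which precipitates and stays on the extruder filter. Loss during dialysis comes second. Your controls argue against degradation or assay trouble, and charge does little for a neutral drug.

On Monday, replace DSPC with unsaturated DOPC, keeping the cholesterol. That can take the closely related calcitriol from a few percent retained to over half. Calcipotriol may differ, so start with 100 µg drug per 10 mg lipid. Hydrate in 1 mL of pH 7.4 buffer and extrude at room temperature, protected from light. Failing that, try egg PC or POPC without cholesterol. If you only have DSPC, omit the cholesterol and work at 65 °C, though loading may stay low.

Assay before extrusion, after extrusion and after dialysis, and extract the filter with methanol. If drug is on the filter, halve the loading. If it disappears during dialysis, use a spin desalting column, or skip cleanup if your skin model can tolerate some free drug.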